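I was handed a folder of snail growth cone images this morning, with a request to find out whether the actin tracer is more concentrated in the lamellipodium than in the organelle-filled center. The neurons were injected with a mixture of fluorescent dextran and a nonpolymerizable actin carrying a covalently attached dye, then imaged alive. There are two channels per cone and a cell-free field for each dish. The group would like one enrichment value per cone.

My first thought is whether anything besides the tracer contributes to the actin channel. That would worry me with DNase I staining, which lights up pointed ends and mitochondria along with monomers. I would then want sister neurons permeabilized while alive, to see how much signal stayed behind in each region. Here the dye is on the injected actin itself. No stain was applied that could bind those other sites, and the tracer cannot polymerize. I can use the ordinary volume ratio.

I'll subtract background using the empty fields, outline the lamellipodium and center, and mask pixels with almost no dextran. Next I'll divide tracer by dextran in each outline, since the center would otherwise look brighter simply for being thicker. Dividing the lamellipodial ratio by the central ratio gives each cone's value and cancels differences in how much was injected.

I'll show the spread across cones and cultures, and label the result as relative enrichment of the tracer. It won't tell us absolute concentrations or how much native actin is ready to assemble.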